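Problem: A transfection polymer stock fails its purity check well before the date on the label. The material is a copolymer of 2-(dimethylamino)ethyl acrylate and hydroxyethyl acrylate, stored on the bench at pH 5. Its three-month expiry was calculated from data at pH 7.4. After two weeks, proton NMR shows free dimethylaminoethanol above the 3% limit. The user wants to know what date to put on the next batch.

Measure the first-day hydrolysis rate at pH 5 itself. Moving down from pH 7.4 slows early loss only about six- or sevenfold, far short of the 250-fold that hydroxide concentration implies. Take several NMR readings that day, and fit −ln(1 − x) against time, where x is the released fraction. The slope is k1. Set a conservative expiry of B/k1, where B is −ln(0.97) less the starting value of −ln(1 − x). Expect about two days at 22 °C. Avoid averaging over weeks, because a slower second phase hides the fast start.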